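How often is a neat result just damage? I've been reading that yeast exposed to both pheromone and sorbitol die in large numbers, although sorbitol alone is tolerated. The reason is unknown. Dead cells make no new reporter and may fluoresce red, suggesting a choice between two pathways that survivors can run together.

Then there are nerve pathways killed by a protein expressed from a viral vector. The protein appears in the next neurons along, apparently passed on, but possibly made there from leaked vector. What links these is an interpretation that assumes healthy cells.

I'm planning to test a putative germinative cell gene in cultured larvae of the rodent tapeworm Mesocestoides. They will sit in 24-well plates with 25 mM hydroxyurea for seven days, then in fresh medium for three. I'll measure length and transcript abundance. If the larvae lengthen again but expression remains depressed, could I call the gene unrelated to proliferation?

I too would be assuming health after a severe exposure, when cumulative injury can dictate a readout. My germinative cells might fall silent like the yeast. Unlike the nerve case, I'd have no stray signal to trace, so I need to check the cells' function. Otherwise I could dismiss a real marker.

For tapeworms that is only a suspicion. In juvenile Fasciola, however, the same week at 25 mM leaves EdU-positive nuclei scarce three days after washout, although the body is growing. A neoblast transcript is expected to remain low there. So I'll add a final 24-hour EdU pulse on days seven and ten, with age-matched controls and known germinative markers. If these stay down, my gene remains a candidate. A missing rebound will count against it only at a dose where proliferation demonstrably restarts.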